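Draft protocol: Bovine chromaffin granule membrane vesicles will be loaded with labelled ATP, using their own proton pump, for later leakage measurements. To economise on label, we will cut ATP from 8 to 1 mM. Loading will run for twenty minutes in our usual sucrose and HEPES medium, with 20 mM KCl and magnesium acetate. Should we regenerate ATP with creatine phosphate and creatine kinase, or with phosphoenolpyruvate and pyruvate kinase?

Comments: The draft treats its supporting ingredients as bystanders, although some will greatly outnumber the substrate. Side effects grow with concentration, and can come to dominate. Even nitrogen, used merely to pressurise a porous crystal, can lastingly weaken its structural transition, probably in part by lodging in the pores.

Two ingredients here are known to interfere. Phosphoenolpyruvate halves uptake at about 20 µM, far below what regeneration needs. Chloride has an optimum that rises with ATP, by an unknown mechanism, so 20 mM is reasonable for 8 mM ATP but inhibitory for 1 mM. Phosphoenolpyruvate would leave you with poorly loaded vesicles, and the excess chloride would keep loading below its peak.

1. Choose creatine phosphate and creatine kinase.
2. Use 5 mM magnesium acetate. Exclude sulfate and phosphate, each of which halves uptake near 3 mM.
3. Lower total chloride to 5 mM, replacing the rest with acetate.
4. Confirm the peak at 0, 2, 5, 10 and 20 mM against bafilomycin blanks, and retitrate over a wider range if ATP changes again.
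5. If loading is weak, recount the chloride sources. Don't add nigericin to boost the potential, because lost potential doesn't explain this inhibition.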